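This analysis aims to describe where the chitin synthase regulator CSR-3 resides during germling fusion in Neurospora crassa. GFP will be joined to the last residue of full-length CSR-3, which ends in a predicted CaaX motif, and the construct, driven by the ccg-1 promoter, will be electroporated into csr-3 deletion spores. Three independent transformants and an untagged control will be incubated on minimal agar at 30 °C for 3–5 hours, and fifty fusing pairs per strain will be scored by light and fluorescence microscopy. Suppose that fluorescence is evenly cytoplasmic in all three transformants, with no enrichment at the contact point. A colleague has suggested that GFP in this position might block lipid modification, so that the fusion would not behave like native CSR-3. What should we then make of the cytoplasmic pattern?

The reading depends on how a CaaX motif is processed. Prenyltransferases recognise it only at the extreme C-terminus, with the cysteine four residues from the free end. Joining GFP to the last residue places that cysteine roughly 240 residues inside the protein, where it cannot be prenylated. If native CSR-3 uses this lipid to associate with membranes, the tag alone would be expected to produce even cytoplasmic fluorescence.

Nothing in the present design excludes that explanation. All three transformants carry the same construct, so their agreement would simply reproduce the defect, and the untagged strain measures only autofluorescence. The motif is still a prediction, but a naturally cytoplasmic protein and one that has lost its anchor would look alike here.

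We will therefore put GFP on the N-terminus, leaving the CaaX motif free, and test whether this construct rescues any phenotype of the deletion strain. A matching version with the CaaX cysteine changed to serine will be scored alongside it, and an anti-GFP western will check that the fusions are intact. Contact-point enrichment that disappears in the cysteine mutant would indicate that targeting requires the motif. A diffuse signal from an intact, functional N-terminal fusion would be much better evidence for a cytoplasmic location.

The colleague is right. The cytoplasmic pattern is probably an artefact of tag position, and it cannot tell us whether native CSR-3 goes to the contact point.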